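A worm biologist would naturally assume that if detergent strips the nuclear lining from a mutant's meiotic cells, the lining has loosened normally. Yet mutants missing some phosphorylation sites pass this test while failing to redistribute the lining's protein, possibly because extraction requires less phosphorylation.

Bacterial geneticists face a similar difficulty. A mutation can cripple a signalling kinase without altering its downstream reporter, since a remnant of activity gives full output. Direct rate measurements uncover the damage. Each assay establishes that enough remains, while saying little about how much.

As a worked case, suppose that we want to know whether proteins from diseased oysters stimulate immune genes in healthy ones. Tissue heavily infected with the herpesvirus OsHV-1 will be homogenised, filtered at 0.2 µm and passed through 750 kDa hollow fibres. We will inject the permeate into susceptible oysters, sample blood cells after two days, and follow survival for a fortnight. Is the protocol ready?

The protocol assumes that depleting a powerful agent depletes its effects accordingly. That fails wherever the starting amount greatly exceeds what the response requires. Virus in the permeate would be the counterpart of the remaining phosphorylation or kinase activity, and disease the counterpart of extraction or reporter output. We could lose the animals and attribute the consequences of infection to oyster proteins.

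How much escapes is a particular fact about these membranes. Although size comparisons predict total retention, about 5% of OsHV-1 can cross at 750 kDa. Injected, this can be about as deadly as the unfractionated material, probably because both doses exceed what maximal mortality needs.

A direct measurement resolves the mutant cases, but here the remnant must also be removed. Start with 500 kDa, the largest cutoff for which a nonlethal permeate has any support, accepting that some protein will probably be lost. Calculate genomes per injection by qPCR, and run a survival pilot with permeate, feed and seawater. Refilter or lower the cutoff if infectivity persists, and begin the immune experiment only when the permeate passes.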